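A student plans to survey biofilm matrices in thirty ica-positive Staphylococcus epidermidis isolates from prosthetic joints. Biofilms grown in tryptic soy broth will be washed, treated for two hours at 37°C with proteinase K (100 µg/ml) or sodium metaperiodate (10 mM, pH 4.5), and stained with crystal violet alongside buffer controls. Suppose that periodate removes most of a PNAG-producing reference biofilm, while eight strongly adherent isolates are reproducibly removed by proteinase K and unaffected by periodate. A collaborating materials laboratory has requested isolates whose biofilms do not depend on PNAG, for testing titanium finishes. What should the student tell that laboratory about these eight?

What does crystal violet actually report? It shows what stays on the plastic after washing. Proteinase K removes these eight, so protein probably holds them together or holds them down. But what leaves with that protein? Any PNAG tethered by it would wash away too. A biofilm can need both.

Does the periodate result exclude that? The reference came off, so I doubt the reagent is dead. Buffer controls cover the acidic pH, and strong, reproducible adherence makes washing noise unlikely.

So where does PNAG go after oxidation? Periodate cuts between carbons 3 and 4 of the sugar ring. The chain is linked through carbons 1 and 6. The ring can therefore open while the backbone stays continuous. The new aldehydes may also react with amines on nearby proteins or deacetylated sugars. In a protein-rich matrix, oxidized PNAG could stay in the well with the cells, and the stain would look unchanged. Laboratories differ on how often PNAG-dependent biofilms survive periodate, and some see no resistance.

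Why would the reference detach, then? Ring damage may be enough to loosen that particular matrix. I cannot assume the same for one reinforced by protein. Does carrying ica settle it the other way? No, because the genes may be silent, and truly protein-based biofilms do occur in this species.

What would separate the two cases? I would use dispersin B, which hydrolyses the PNAG backbone. I would run it with the same reference, ideally on titanium in the partner's medium, since the surface can change what adhesion requires.

I am fairly sure the present assay cannot establish independence, though several isolates may prove to have it. The student should describe the eight as having protease-sensitive biofilms whose need for PNAG is unresolved. Those that resist dispersin B while the reference disperses can then be supplied as probably PNAG independent.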